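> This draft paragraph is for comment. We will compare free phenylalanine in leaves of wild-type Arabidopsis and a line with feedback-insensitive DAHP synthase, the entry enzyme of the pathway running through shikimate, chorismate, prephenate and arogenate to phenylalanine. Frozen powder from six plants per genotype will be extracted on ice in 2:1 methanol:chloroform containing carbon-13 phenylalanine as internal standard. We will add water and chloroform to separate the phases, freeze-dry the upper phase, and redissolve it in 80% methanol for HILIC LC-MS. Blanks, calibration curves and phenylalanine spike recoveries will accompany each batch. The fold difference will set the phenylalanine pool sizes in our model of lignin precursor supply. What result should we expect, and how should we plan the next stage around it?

Releasing feedback at the pathway's entry should push more carbon towards phenylalanine, so I expect a higher reading in the modified line, quite possibly severalfold. Since the model will use the size of that difference, it matters whether both extracts report their pools equally faithfully.

The modified leaves will have a different chemical background, which could change ion suppression or extraction losses. The labelled standard is present from the start and should correct both. Cold methanol and chloroform should largely stop proteolysis, and calibration will reveal a saturated detector. I would dismiss those concerns.

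However, the line may also accumulate the intermediates upstream of phenylalanine, particularly because the final enzyme, arogenate dehydratase, is known to have its own feedback inhibition. It is also established chemistry that arogenate is acid-labile, losing carbon dioxide and water to become phenylalanine without any enzyme. Being polar, it will enter your upper phase. That phase is unbuffered, contains the leaf's organic acids, and is concentrated to dryness, so conversion during preparation is plausible. Prephenate breaks down similarly, but gives phenylpyruvate and would not add directly to your peak.

Phenylalanine formed this way would be indistinguishable from the original pool. Blanks contain no arogenate, and the internal standard and spike recoveries track only phenylalanine that already exists, so every control could pass. If arogenate rises proportionally more than phenylalanine, the fold difference will be inflated, and the model will place carbon after a regulated step when it was really held up before it. I cannot tell from the draft how large this error would be.

Before fixing any pool sizes, split powder from both genotypes between your protocol and a version kept mildly alkaline with a volatile buffer through extraction, drying and redissolution. Deliberately acidify a portion of the alkaline extract as well, since any gain in phenylalanine reveals the convertible pool. If the original and alkaline preparations agree, keep your method. If the original reads higher, use the alkaline values. Plan the next stage around a probable increase, but leave its magnitude open until that comparison is done.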